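"One band, so one plasmid" is an easy misreading of a pulsed-field gel. A bacterium may carry both a linear plasmid and a circle of similar length. The circle stays in the well until a nuclease cuts it, then joins the linear band, so treated and untreated lanes each seem to show a single plasmid.

Water analysts can be misled too. Forms of the toxin microcystin that lack different methyl groups can share a mass, a retention time and common fragments, and be reported as one. In each case the measurement is blind to the difference, and the expected species collects all the signal.

**Exercise**

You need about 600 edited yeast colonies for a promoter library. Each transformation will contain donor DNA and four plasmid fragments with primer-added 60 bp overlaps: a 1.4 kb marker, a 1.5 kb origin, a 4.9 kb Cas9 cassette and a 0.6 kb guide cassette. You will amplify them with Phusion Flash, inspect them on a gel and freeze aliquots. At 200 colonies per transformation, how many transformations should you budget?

**Solution**

Answering three assumes that every colony is edited. The 4.9 kb band, like the plasmid band or the toxin peak, may hold a second species, here a cassette without its full overlaps. Marker and origin can circularize without it, probably by end joining, so colony counts would overstate your library.

A long product of a high-fidelity enzyme can apparently have defective ends, costing more assemblies than point mutations do. Support for this is still slender, so test before freezing. Re-amplify each purified, diluted fragment with roughly 20-nucleotide primers matching the outermost bases, never the tailed originals. Include a blank and, if available, an assembled plasmid. Where the plasmid amplifies and the fragment fails, remake it with PrimeSTAR GXL, whatever the fidelity ranking, and retest.

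Next, run a pilot with 50 fmol of each plasmid fragment and 500–1000 ng of donor, and divide edited by total colonies. Some background will remain, and if about half are edited, budget six transformations.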